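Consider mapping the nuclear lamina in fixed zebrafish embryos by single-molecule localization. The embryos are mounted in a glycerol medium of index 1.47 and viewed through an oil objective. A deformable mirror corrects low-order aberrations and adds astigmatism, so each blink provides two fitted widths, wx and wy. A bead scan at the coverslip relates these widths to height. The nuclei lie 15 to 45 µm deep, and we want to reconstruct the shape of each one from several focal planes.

The natural first attempt is to correct the aberrations and apply the astigmatism used for the beads. Following the light shows why this flattens deep nuclei.

A ray at normalized pupil radius ρ, coming from depth d, acquires the path error

W = d[√(ns² − NA²ρ²) − √(ni² − NA²ρ²)],

where ns and ni are the sample and immersion indices, and NAρ stays below ns. Expanding W gives a constant, defocus, primary spherical aberration and higher spherical orders, all proportional to d. Refocusing and the mirror remove the first few terms. The remainder still grows with depth, and it suppresses the ellipticity that encodes height.

Near focus, write wx − wy ≈ sz, and call the coverslip slope s₀. Reading deep spots with the bead curve gives

estimated z ≈ (s/s₀)z.

Because s has fallen, heights shrink. Recalibrating removes this bias, but the random error remains

σz ≈ σ(wx − wy)/|s|.

Halving the slope therefore doubles the error for the same width uncertainty. We must restore s optically, by applying more astigmatism as d increases.

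The procedure follows directly.

1. Take the coverslip curve as the reference.
2. Simulate spots at each depth using W, preferably with a vectorial model.
3. Refocus and remove only the modes the mirror corrects, keeping the remainder.
4. Add trial astigmatism amplitudes, fit the spots with the experimental software, and tabulate the amplitude that best reproduces the reference.
5. At each nucleus, measure depth, pre-correct spherical aberration and optimize the mirror on blinking molecules.
6. Apply the tabulated amplitude and acquire overlapping planes.
7. Read z from the matched curve, correct drift and focal shift, and merge.

The model omits the embryo's uneven index, so test it in place. Spots should elongate in perpendicular directions across focus, stage steps scaled for focal shift should be recovered, and the lamina should join between planes.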